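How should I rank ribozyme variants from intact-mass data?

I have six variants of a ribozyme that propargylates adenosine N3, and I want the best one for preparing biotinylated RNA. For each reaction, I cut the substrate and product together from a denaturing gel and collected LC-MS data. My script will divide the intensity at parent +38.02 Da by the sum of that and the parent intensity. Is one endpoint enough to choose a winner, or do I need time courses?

Fix the mass window before deciding, because your script could score an excellent variant as dead. Gel-purified N3-propargyl RNA is expected at +28.03 Da. The initial +38.02 adduct takes up water, opening to a +56.03 formamide, and then deformylates, apparently almost completely.

Use this instead, where I is the intensity at each shift:

Fraction modified = (I28 + I38 + I56) / (I0 + I28 + I38 + I56).

I28 should dominate the numerator. Keep the other terms because the conversion rate and the responsible workup step are unknown, but check an untreated control for potassium adducts, which also fall near +38. With methyl or allyl donors, recalculate the shifts and expect mixtures, since conversion is partial.

Verify the assignment by measuring one reaction before and after the gel and looking for a 10 Da decrease. The lighter species counts as useful product, as it still undergoes copper-catalysed click with biotin azide. That gel shift makes a good cross-check on your ranking, whereas a digest monitored at 260 nm may show no product peak.

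An endpoint will then give you a shortlist. Run time courses if the leaders are close.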